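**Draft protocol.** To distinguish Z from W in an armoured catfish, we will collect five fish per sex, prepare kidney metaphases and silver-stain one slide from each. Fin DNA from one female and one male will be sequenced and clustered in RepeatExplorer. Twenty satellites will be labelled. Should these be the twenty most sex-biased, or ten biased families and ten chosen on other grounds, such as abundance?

**Comments.** The first option stakes everything on comparing two grand totals. When the part of interest contributes little to a total, variation in the remainder can dominate the comparison, and material that has merely moved never registers.

Here the remainder is autosomal DNA. It can make a prominent W band look unbiased, or give one female's enlarged cluster the best score in the table, with megabases of apparent support. A satellite on opposite arms of Z and W could go untested. You risk paying for autosomal probes while leaving diagnostic ones behind, so take the second option, treating the split as approximate.

1. Calculate female/male ratios after correcting for library size.
2. Fill up to ten places with families at 2 or higher, below 0.75, or without male reads. Proceed from abundant to rare in each direction, keeping scarce female-biased families as possible W-only probes.
3. Ignore the ratio for the remaining places. Start with sex-chromosome satellites from related catfish, then families in a ribosomal DNA supercluster, especially if silver marks the suspected sex pair.
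4. Complete the set with the most abundant tandem families and some at 0.1–0.25% of the genome.
5. Hybridize all ten fish, and accept only differences in site number, position or intensity that recur consistently.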